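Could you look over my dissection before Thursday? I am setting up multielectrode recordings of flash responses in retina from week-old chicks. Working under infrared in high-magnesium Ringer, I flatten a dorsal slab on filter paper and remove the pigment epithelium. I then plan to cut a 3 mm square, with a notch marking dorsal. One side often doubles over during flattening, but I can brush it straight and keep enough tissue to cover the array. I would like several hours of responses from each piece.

Cut a rounded piece entirely from retina that has never folded, even if it covers fewer electrodes. In chick retina, corners tend to trigger spreading depression, a travelling wave of depolarisation that can suppress responses across the whole piece, even in high magnesium. Brushing a fold straight does not undo the injury, so leave that side out. Aim for 2–3 mm across, round every corner before transfer, and replace the notch with a sketch. This advice rests on bench observation, so watch for an advancing milky front and check that flash responses stay stable.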